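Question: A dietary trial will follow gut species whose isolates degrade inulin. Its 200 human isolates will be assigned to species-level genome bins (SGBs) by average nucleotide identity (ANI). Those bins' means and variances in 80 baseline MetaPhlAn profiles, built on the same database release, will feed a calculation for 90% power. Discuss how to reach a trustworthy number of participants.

Model answer: The calculation links two datasets that were classified by different rules. Such rules can place one object in different categories, so a lookup may run cleanly and fetch the wrong record. ANI weighs the whole genome, but MetaPhlAn relies on markers, and it can report a whole bin's isolates under another SGB despite the shared database. The trial would then be sized on false zeros or another organism's variance, which extra recruitment cannot repair.

First, therefore, simulate reads from each of the 200 genomes at tenfold coverage, and process them exactly like the baseline samples. Keep labels that agree, switch consistently discordant bins to the profiler's label, and resolve mixed bins individually. Use the profiler's label also for genomes that miss the ANI cutoff. Only then extract the variances and calculate enrolment.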